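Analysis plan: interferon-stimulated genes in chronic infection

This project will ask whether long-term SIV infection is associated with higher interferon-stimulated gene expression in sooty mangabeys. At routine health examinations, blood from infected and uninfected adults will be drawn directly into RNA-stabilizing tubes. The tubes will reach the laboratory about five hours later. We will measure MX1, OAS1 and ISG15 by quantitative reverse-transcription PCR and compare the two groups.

A hasty interpretation could dismiss low expression as a consequence of the five-hour journey. That concern belongs to assays in which living cells must respond to a stimulus after collection. In those, mangabey plasmacytoid dendritic cells appear to lose much of their responsiveness after a few hours' wait, and late brefeldin A appears to lower interferon staining, though neither observation goes beyond anecdote. Our tubes lyse the cells and preserve their RNA at the draw. Nothing is cultured and no secretion block is used, so the standard analysis applies.

1. We will fill and mix each tube as the manufacturer directs, and keep it within the specified transport and storage conditions.
2. We will extract RNA in batches containing both groups, treat it with DNase, and check its concentration and integrity against criteria set in advance.
3. We will confirm that each primer pair gives a single product from mangabey material, with efficiency close to 100%. We will also confirm that two reference genes are stable across the groups.
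4. We will reverse-transcribe equal amounts of RNA and run duplicate reactions, including controls without template and without reverse transcriptase. Both groups will appear on every plate.
5. For each target, we will calculate ΔCt as its threshold cycle minus the mean threshold cycle of the reference genes.
6. We will calculate ΔΔCt as the infected group's mean ΔCt minus the uninfected group's mean. The fold change is 2 raised to the power of −ΔΔCt.
7. We will test differences on the ΔCt scale, with one value per animal for each gene, adjusting for age and sex and correcting for three comparisons. Each fold change will carry a confidence interval.

We will retain the planned transport schedule and interpret samples that pass quality control, including those with low values, as showing expression in the blood at collection.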